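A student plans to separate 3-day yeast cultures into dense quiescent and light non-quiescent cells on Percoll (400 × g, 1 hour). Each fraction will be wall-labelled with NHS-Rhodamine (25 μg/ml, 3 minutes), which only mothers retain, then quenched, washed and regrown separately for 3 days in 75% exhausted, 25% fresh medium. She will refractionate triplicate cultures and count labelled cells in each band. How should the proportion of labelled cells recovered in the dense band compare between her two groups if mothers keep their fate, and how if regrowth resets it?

The useful measure is labelled cells in the dense band divided by labelled cells in both bands. Because daughters build new walls, this follows the original cells, and differences in how many offspring each group produces cancel. They would not cancel if she divided by all cells in the dense band.

One thing that could differ between groups is the share of cells that never resume growth. Dead or arrested light cells would keep their label and probably stay light, imitating memory. As a rough illustration, if resetting sent 60% of mothers into the dense band but a fifth of the light group were inert, she would see 60% against 48%. Mimicking strong memory would require most light cells to be inert, which is unlikely after only three days of culture. The fresh medium should support renewed division provided the inoculum is dilute, and a viability stain and budding check would confirm this.

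If mothers keep their fate, the dense-derived group should return a high proportion of its labelled cells to the dense band, and the light-derived group a much lower one. If regrowth resets fate, the proportions should be similar, though not necessarily 50%. A small remaining gap would not establish memory.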